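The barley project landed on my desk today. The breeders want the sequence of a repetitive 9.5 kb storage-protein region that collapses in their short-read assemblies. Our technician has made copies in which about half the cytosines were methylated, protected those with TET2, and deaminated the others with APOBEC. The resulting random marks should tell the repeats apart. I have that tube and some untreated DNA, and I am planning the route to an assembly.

The decision most likely to determine whether I get anything is the nucleotide mix. It is tempting to think that 5-methyl-dCTP finished its job in the first copy. Yet a converted template approaching 10 kb can give an empty lane with normal dNTPs and amplify well when the methylated nucleotide is included again. Base pairing stays the same, so the marks are retained. Perhaps it steadies the AT-rich duplex, but the mechanism is unknown, and I cannot count on cooler extension as a substitute.

First, I need a long-range enzyme, supplied without premixed nucleotides, that copies through uracil and uses 5-methyl-dCTP. My primers must bind where conversion is blocked or predictable.

Next, I will assemble 50 µl with **100 µM 5-methyl-dCTP plus 100 µM dCTP**, the other three dNTPs at 200 µM apiece, primers at 0.3 µM apiece, 1× buffer, roughly 2 mM total magnesium, polymerase and converted DNA. The evidence is slim and may not carry over to barley, so a twin tube gets normal dNTPs.

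The program will open with two minutes at 94 °C. Each cycle then has 15 seconds at 94 °C, 30 seconds at my primers' annealing temperature, and 10–15 minutes at 65–68 °C. I will sample both tubes between 15 and 30 cycles and settle on the first point with enough 9.5 kb product. For a faint band, I will titrate the methylated proportion, then the extension temperature, remembering that methylated DNA may need harsher melting.

Finally, I will sequence to at least 100-fold per template, with the untreated DNA included to restore the original bases. I will verify about 40–60% conversion, count templates by their patterns, and discard molecules that switch haplotype. With roughly seven miscopied bases in each, the breeders' consensus needs ten or more templates per haplotype.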